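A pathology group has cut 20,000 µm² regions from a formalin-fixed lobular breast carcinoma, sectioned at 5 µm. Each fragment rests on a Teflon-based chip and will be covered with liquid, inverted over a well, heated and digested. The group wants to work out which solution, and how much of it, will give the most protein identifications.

Use about 13 µL of 25 mM triethylammonium bicarbonate with no dodecyl maltoside (DDM). The reasoning follows from how peptides reach the detector.

Identifications depend on what is extracted, digested and kept off surfaces. As rough bookkeeping:

Net gain from DDM = identifications rescued − identifications lost through its side effects.

Plastic walls bind protein, making the first term large. A droplet hanging from Teflon has little contact area, so that term probably approaches zero. The second remains. Detergent lowers the surface tension supporting the droplet, and it hurts even when added after heating, which suggests further costs. With little to rescue, the best dose is zero, and counts decline as it rises.

Volume follows from evaporation. At about 0.13 µL per minute, an exposed 2 µL drop would last roughly a quarter of an hour, whereas 13 µL leaves a margin. The 25 mM concentration is an empirical choice.

This mechanism is unproven, and laboratories disagree on the outcome. Check it with and without DDM on at least five matched regions each, searching each condition separately.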